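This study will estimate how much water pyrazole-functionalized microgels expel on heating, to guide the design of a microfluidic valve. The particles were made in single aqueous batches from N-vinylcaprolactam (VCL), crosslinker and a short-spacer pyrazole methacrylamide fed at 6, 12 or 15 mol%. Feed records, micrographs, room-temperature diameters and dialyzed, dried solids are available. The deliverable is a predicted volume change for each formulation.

Composition will be established before any swelling prediction. Feed ratios are unsuitable inputs because a rapidly reacting comonomer with hydrophobic groups beside the backbone can keep VCL out of the particles. The highest feed may be nearly pure comonomer and thermally inert, however regular its micrographs look.

Each solid will be weighed into deuterated chloroform with a known quantity of benzyl benzoate for proton NMR. The per-proton integral of a resolved pyrazole signal, divided by that of the standard and multiplied by standard moles, gives comonomer moles n. For sample mass m in grams and comonomer molar mass M, VCL moles are v = (m − nM)/139.2, neglecting crosslinker. We will report n/(n + v).

Fractional volume loss will be calculated as 1 − (d50/d20)³ from hydrodynamic diameters at 50 and 20 °C. Increasing size and polydispersity will be flagged as aggregation.

Formulations lacking both poly(VCL) signals and shrinkage will be rejected. Replacements will use a long-spacer methacrylate, which should follow the feed, or comonomer addition three minutes after initiation, which partly corrects enrichment. These remedies rest on few monomers, so replacements will also be assayed.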